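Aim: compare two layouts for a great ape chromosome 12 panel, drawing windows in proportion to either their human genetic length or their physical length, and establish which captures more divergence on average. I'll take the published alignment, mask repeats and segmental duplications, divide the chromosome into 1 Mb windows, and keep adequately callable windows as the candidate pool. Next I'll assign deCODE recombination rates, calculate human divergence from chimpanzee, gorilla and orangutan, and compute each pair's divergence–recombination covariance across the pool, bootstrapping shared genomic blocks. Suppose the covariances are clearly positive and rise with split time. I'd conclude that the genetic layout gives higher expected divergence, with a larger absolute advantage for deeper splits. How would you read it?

The link between a covariance and the two layouts can be worked out directly. Because all windows span 1 Mb, drawing by physical length gives an expected divergence equal to the simple pool mean. Drawing by genetic length weights each window by its recombination rate. The difference between those expectations is exactly the covariance of rate and divergence, divided by the mean rate. With one pool and one human map, that denominator is the same for all three species pairs, so a larger covariance means a larger absolute advantage.

Masking and callability filters discard sequence, probably including some of the fastest-evolving regions. That would matter for a claim about the whole chromosome, but both layouts draw from the retained pool, where the identity still holds. Likewise, recombination rates differ among apes, yet the layout is defined by human genetic length, making the deCODE map the appropriate weight.

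Causation is another possible worry. Linked selection in ancestral populations, biased gene conversion and regional mutation rates could all connect recombination with divergence. Covariance could also grow with split time simply because longer branches magnify regional rate differences. These possibilities would complicate a claim about mechanism or proportional gain, but the conclusion concerns only absolute expected divergence, which is higher whatever the cause.

Finally, neighboring windows are correlated, and all three comparisons share the human lineage. Resampling the same genomic blocks across pairs preserves both kinds of dependence, so the planned bootstrap can assess the rise as well as the signs.

None of these risks undermines the reading, and the analysis should go ahead as planned. Given the supposed results, it can be said with high confidence that, within this candidate pool, the genetic layout gives higher expected divergence, with a larger absolute advantage for deeper splits.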